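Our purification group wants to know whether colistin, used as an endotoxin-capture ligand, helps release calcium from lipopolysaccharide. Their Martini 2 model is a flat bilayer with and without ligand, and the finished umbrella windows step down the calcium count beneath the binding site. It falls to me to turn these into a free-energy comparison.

I could get the sign wrong here. Stripping calcium can freeze this model's sugars, ions and water, and colistin lets that happen with fewer ions removed.

Each window therefore needs time-averaged density maps of those three components, plus phosphate root mean square fluctuations, all over matching intervals. If headgroup water forms distinct dots and phosphates move less than in the unbiased, ligand-free bilayer, I will mark that window frozen. My comparison will cover only counts where neither system freezes. Evidence for this behavior is limited, so an atomistic cross-check comes next.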